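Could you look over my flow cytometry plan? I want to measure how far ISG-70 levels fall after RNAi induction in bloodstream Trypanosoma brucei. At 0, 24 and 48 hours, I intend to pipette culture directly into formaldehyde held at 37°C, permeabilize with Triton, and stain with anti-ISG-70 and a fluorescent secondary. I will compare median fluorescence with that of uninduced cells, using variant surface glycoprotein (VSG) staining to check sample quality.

Change how you collect the samples, or even uninduced cells may read as negative. Warm formaldehyde apparently seals VSG over ISG-70. Triton does not restore access, and VSG staining will still look fine.

At every time point, dilute into five volumes of ice-cold PBS with glucose and sucrose, spin at 4°C and wash cold. Then fix the chilled cells in 3% formaldehyde for 10 minutes at 0°C. The evidence comes from microscopy, so first run uninduced cells fixed at each temperature on your cytometer, alongside secondary-only controls.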